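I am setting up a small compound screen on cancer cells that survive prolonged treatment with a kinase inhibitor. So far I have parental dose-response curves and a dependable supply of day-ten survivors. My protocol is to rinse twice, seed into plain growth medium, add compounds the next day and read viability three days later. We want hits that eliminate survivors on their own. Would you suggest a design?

Before screening anything, measure whether the original kinase is active during your dosing window. It can stay inhibited in plain medium, in which case every well would be testing an unintended combination.

Put a pilot batch through your protocol and harvest at 0, 1, 3, 4, 7 and 15 days, which covers dosing and readout. Determine the kinase's phospho/total ratio, including parental cells and survivors left on drug. Subtract the on-drug ratio from both the rinsed and parental ratios, then divide the first difference by the second. An answer close to one indicates recovery. Downstream markers can rebound through other pathways, so they will not do.

Schedule the screen for the earliest recovered time, because a generous rest may erase the tolerant state. Confirm tolerance then, take baseline counts, and run hits with and without the first inhibitor. Those that still kill alone are your candidates. Losing a hit along with tolerance is inconclusive.

Slow recovery is only thinly documented, so your pilot may well show that next-day dosing is fine.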